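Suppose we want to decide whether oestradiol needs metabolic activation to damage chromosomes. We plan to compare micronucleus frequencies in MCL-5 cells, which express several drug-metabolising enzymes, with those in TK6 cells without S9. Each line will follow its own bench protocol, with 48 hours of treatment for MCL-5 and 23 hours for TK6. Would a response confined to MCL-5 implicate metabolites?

Micronuclei appear only after division, so each count reflects both the cells and the schedule. The planned difference therefore splits into two terms:

MCL-5(48 h) − TK6(23 h) = [MCL-5(48 h) − TK6(48 h)] + [TK6(48 h) − TK6(23 h)].

The second term is purely timing, and it matters: TK6 is negative at 23 hours but positive from 40 µM at 48, when MCL-5 is also positive.

Remove it before inferring anything about metabolism. Give both lines vehicle or 40–60 µM oestradiol for 48 hours, then 23 hours in cytochalasin B, keeping relative population doubling in unblocked cultures above about 50%.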